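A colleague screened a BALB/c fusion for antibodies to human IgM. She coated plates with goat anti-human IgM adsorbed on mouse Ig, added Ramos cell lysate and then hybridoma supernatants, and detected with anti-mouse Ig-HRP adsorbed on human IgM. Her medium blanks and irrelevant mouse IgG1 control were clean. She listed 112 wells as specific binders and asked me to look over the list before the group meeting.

The list cannot yet be called specific, because a well may score in this assay just by secreting IgM. Human and mouse μ chains probably share enough epitopes for the goat serum to bind both, and a largely IgG adsorbent leaves those antibodies behind. The conjugate then reports mouse IgM held directly by the coat. Adsorbing the conjugate does nothing to stop this, and neither of her negative controls contained mouse IgM.

I recommended the following work.

1. Test the capture lot with irrelevant mouse IgM and IgG at supernatant-like concentrations, with and without lysate, and include uncoated wells. An IgM signal that requires the coat but no lysate indicates cross-capture. The reported evidence is limited and qualitative, so this check matters.
2. Rescreen with protein G-HRP, which binds IgG and neither species' IgM. This is the main correction. Coat those plates with F(ab')2 anti-human IgM, because protein G would bind an intact goat coat in every well. Irrelevant IgM should now read at background, and a known mouse IgG against human IgM should remain positive.
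3. Run the original detector alongside, since it is more sensitive across mouse subclasses and protein G can miss weak hits.
4. Isotype the positives and repeat them without lysate. Those that need lysate and register with both detectors are IgG candidates. Those seen only with anti-mouse Ig may be cross-captured IgM or weakly detected IgG, and the isotype tells which.
5. If IgM antibodies are wanted, assay them on directly coated human IgM with no capture serum. The sandwich retains real and irrelevant IgMs alike.
6. Confirm candidates on purified antigen and on IgM-positive and IgM-negative cells, since a lysate-dependent antibody might recognize a co-captured protein.

For the meeting, she should describe the 112 wells as unconfirmed positives.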